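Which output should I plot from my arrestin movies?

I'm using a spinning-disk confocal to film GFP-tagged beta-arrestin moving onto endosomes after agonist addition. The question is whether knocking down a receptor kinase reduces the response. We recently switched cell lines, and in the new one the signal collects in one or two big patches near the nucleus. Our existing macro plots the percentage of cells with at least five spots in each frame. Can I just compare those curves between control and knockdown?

Plot patch-to-cytoplasm intensity and total patch area per cell. Your five-spot cutoff calls a strongly responding cell negative. Switching to mean spot number won't rescue the analysis, because a knockdown can leave each patch smaller and dimmer without removing it, even if agonist clearly raises the count.

Check that your segmentation keeps the patches whole, then calculate these for each cell in each unsaturated, background-subtracted frame:

- Relative intensity is the mean signal inside the patches divided by the mean in the remaining cytoplasm.
- Total area is the sum of all patch areas.

When a cell has no patch, enter zero area, leave the ratio blank, and plot the frequency of such cells alongside. Settle on this before opening the knockdown movies, and film long enough to tell a delay from a lower plateau. Repeat on independent days, with an endosome marker to show whether the compartments themselves have rearranged.

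I'm extrapolating from limited evidence on parkin, so try a submaximal agonist dose. A useful readout should land between your untreated and fully stimulated controls.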